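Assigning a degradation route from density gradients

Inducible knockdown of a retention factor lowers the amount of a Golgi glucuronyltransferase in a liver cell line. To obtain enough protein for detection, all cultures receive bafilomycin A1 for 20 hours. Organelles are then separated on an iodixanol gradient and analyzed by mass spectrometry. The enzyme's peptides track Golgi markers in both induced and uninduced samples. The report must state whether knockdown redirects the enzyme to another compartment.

Reporting "no redirection" could mistake an effect of the drug for normal retention. Bafilomycin raises Golgi pH as well as lysosomal pH, and over many hours it appears to hold some proteins upstream of their destination. A gradient records that displacement just as a microscope would. How strongly this happens depends on the cells and cargo, so check yours as follows.

1. Repeat the induced and uninduced cultures with bafilomycin omitted.
2. Split each into an untreated arm and an arm receiving E64d, leupeptin and pepstatin A for 24 hours before collection.
3. Recover lysosomes and confirm that Golgi and endoplasmic reticulum carryover is low.
4. Immunoblot across the full size range, including long exposures. Summed peptide intensities do not distinguish intact enzyme from its remnants.
5. Express each species relative to a lysosomal membrane marker.

Knockdown-dependent gains in enzyme and fragments favor rerouting to lysosomes. Do not stop at a depleted untreated fraction, because cargo may be consumed soon after arriving. Recovery in the inhibitor arm can expose that delivery. If both arms are negative, report the route as unresolved.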